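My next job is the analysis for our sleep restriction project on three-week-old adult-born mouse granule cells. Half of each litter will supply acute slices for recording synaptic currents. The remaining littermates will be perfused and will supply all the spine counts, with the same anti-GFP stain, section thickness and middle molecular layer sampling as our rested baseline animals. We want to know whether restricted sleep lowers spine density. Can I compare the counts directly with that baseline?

I'd hesitate if any counts came from cells patched, filled and fixed in slices. At this age, those show only a bit over half the perfused density, which could pass for an effect of lost sleep.

But our slices supply currents alone. Every counted spine comes from perfused tissue processed like the baseline, so there is no preparation gap to measure or correct. I'll count blind, average by mouse, account for litter, and compare the densities directly with the rested baseline.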